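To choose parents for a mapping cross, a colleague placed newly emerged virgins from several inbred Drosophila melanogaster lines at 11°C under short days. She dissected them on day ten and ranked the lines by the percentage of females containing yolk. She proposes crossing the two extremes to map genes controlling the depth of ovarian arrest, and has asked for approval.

Hold the cross, because day ten probably precedes the deepest arrest. Even a line that shuts down well can have yolk in about half its females then, in few near week three, and in half again by weeks six to nine without warming. This ranking could therefore map early yolk production instead. Score fresh groups from each candidate at weeks 0, 1, 2, 3, 4, 6 and 9, counting females with any chamber at stage 8 or later. Since timing may vary among lines, choose parents by each line's own minimum.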